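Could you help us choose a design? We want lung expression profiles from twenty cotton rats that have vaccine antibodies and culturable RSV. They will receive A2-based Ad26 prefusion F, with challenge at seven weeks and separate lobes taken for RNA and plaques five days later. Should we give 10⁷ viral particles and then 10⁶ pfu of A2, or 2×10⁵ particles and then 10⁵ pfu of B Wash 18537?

RNA preservative would ordinarily threaten the plaque assay, but your separate lobes take care of that. I would think harder about needing two properties in one animal when the first tends to exclude the second.

Where a defence is close to all-or-none, subjects divide into those that lack it and succumb, and those that have it and resist. A somewhat heavier attack barely fills the gap between them, though it can disturb both groups.

Your defence is the vaccine response, and against the matched strain nearly every rat that seroconverts has protected lungs. The first design would leave you almost nothing to sequence. Its larger inoculum also tends to increase alveolitis, even in controls, so you could mistake inflammation from the challenge for a signature of breakthrough.

Take the second design. A tenfold increase in A2 gives almost no breakthrough in seropositive rats, whereas the other subgroup at the ordinary 10⁵ pfu does, provided vaccination is marginal. You need both changes, because from 10⁶ particles upward cross-protection nearly closes the gap again.

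Pilot your lot in two- to threefold steps spanning 2×10⁵ to 6×10⁵ particles, seeking about three quarters seroconversion. Count either binding or neutralizing antibodies before challenge. Then divide twenty by the fraction that is both seropositive and plaque-positive. If that is 40%, vaccinate fifty plus a margin, and choose lungs for sequencing once serology and plaques are in.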